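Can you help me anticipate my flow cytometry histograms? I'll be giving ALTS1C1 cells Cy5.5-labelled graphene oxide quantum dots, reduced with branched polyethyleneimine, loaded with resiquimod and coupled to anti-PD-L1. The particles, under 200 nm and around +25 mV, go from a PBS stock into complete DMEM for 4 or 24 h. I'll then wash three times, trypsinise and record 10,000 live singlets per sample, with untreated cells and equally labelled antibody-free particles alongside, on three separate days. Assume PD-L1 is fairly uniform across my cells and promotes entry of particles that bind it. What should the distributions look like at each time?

Expect one broad peak per sample on a log Cy5.5 axis. At 4 h, untreated cells should sit at background, antibody-free particles should shift the population right, and targeted particles should shift it further. By 24 h, both treated peaks should be brighter, with the targeted one probably still ahead, although the gap may narrow.

Fairly uniform PD-L1 gives no reason for separate positive and negative populations. Cell size, cell cycle and endocytic activity will broaden each peak, and the treated distributions may overlap. Antibody-free uptake should be substantial because polyethyleneimine promotes nonspecific binding.

Cationic particles can cluster in salt and serum, but splitting the peak would require large clumps reaching only some cells. Modest clustering is more likely to add a bright tail, and both formulations share that tendency.

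Compare background-subtracted median fluorescence across your three days, since percent positive may approach 100% in both groups. The signal represents cell-associated particles, including any left on the surface after washing and trypsinisation.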